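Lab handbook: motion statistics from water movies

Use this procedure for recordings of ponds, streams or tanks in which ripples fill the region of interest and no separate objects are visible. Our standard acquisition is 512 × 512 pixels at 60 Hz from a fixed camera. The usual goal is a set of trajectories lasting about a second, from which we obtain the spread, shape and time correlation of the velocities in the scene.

1. **Set a 129 × 129 window and one pyramid level.** This is the key choice for Kanade-Lucas-Tomasi tracking on water. In `vision.PointTracker`, set `BlockSize` to `[129 129]` and `NumPyramidLevels` to `1`. The defaults of 31 pixels and three levels can send points leaping, apparently onto lookalike ripples, which exaggerates variance and kurtosis and erodes correlations. Resist shrinking the window for locality. Matching many ripples within a short search range is worth the extra computing time.

2. **Set `MaxBidirectionalError` to 8 pixels.** A changing surface rarely retraces perfectly, so the 0.25-pixel standard for solid objects can reject the majority of tracks.

3. **Start tracks at the midpoint of each interval.** Detect minimum-eigenvalue features there and follow them for 32 frames each way, which captures more fleeting features. Use many starting frames so that enough tracks finish.

4. **Take differences and remove one common mean.** Velocity is v(t) = x(t+1) − x(t). Subtract the average over all trajectories, because centering them individually introduces spurious negative correlation at long lags.

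5. **Check a short clip before the full run.** The settings were judged qualitatively on a handful of movies and may need adjusting. At widths of 31, 65 and 129 pixels, draw the tracks on the frames, inspect velocities for isolated spikes and log the surviving fraction. Artificial movies with known motion can also help, but success on rigid textures does not validate tracking on ripples.

6. **Change settings only for a clear reason.** A narrower window is acceptable if false leaps become no more frequent. An extra level is justified only when true motion escapes the tracker, since it also admits distant mismatches.

7. **Record the limitations with the results.** Fine motion is averaged away, and measurements from overlapping windows are dependent. Discarding failed tracks tends to bias variance and kurtosis downward. Label the output as image velocity, because ripples can move differently from the water beneath them.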